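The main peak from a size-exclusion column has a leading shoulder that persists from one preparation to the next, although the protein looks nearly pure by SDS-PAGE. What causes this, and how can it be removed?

The likeliest cause is a dimer or small oligomer of your own protein, which SDS-PAGE would hide. Run shoulder and main peak fractions on a gel with and without reductant, then reinject each separately.

- If a dimer band appears only without reductant, the cause is disulfides. Keep 1 mM TCEP or 2 to 5 mM fresh DTT in your buffers.
- If both fractions regenerate the same profile, or the shoulder shrinks on dilution, it is reversible association. Load more dilute protein, or try 300 to 500 mM NaCl or a different pH. It may also be native behaviour that needs no fixing.
- If the shoulder reruns in its own position, it is a stable oligomer or aggregate. Discard those fractions, and limit its formation with gentler concentration, 5% glycerol and less freezing and thawing.
- If its A260/A280 is well above 0.6, suspect bound nucleic acid. Add nuclease at lysis, followed by a high salt wash or heparin step.

If a standard protein also fronts, clean or repack the column instead.

For better separation, keep the load to about 1% of the column volume, slow the flow and collect small fractions. Often it is enough to pool from just before the apex onwards and check that the pool stays clean after a day. Failing that, ion exchange often separates oligomers from monomer.

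If you need the subunit count of either species, measure its mass by SEC-MALS or native mass spectrometry, because elution position also depends on shape and on dissociation in the column.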